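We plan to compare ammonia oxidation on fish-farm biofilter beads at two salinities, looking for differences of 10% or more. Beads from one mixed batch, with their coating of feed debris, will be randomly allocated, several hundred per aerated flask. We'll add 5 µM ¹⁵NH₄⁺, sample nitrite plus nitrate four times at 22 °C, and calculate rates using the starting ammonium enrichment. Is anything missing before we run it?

Uneven biofilm is the obvious objection, but randomising hundreds of beads from one batch deals with it.

What concerns me is that the analysis sets an unmeasured process to zero. Its effects then get attributed to the one process you do estimate. A polymer film that slips as it flattens, for instance, is assigned much too low a viscosity by a model that forbids slip, and the curve still fits.

Your forbidden process is ammonium release from debris and biofilm. That would dilute the tracer and lower the calculated rate. Whichever salinity favours decay could then seem worse for nitrification. For biofilters this is a suspicion, so test it.

Until you do, a 10–15% gap won't show that oxidation changed, whatever your error bars or r². Measure ammonium's ¹⁵N fraction at all four samplings, starting at zero, and use each flask's time average as the divisor. Parallel ¹⁵NO₂⁻ dilution flasks are an alternative, provided that label lost from nitrite turns up in nitrate, which may fail in thick biofilm. Loss of labelled nitrite or nitrate would lower the ammonium-based rate too, so check their recovery at both salinities, and accept a salinity effect only if it persists once both dilution and any such loss are accounted for.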